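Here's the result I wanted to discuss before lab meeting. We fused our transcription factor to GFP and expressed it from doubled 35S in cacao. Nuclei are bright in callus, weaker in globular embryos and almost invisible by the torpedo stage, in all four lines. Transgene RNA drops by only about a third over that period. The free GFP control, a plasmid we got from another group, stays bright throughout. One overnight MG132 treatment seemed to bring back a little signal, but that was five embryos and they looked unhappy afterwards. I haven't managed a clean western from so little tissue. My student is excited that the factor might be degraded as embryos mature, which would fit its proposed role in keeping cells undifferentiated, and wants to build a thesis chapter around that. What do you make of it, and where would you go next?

Degradation is plausible, but I wouldn't build a chapter on it yet. My first concern is the borrowed control, which may differ in GFP variant, targeting or leader. Your tag could be fading by itself. In cotton, G3GFP can turn pale as callus forms embryos while sfGFP and Clover stay bright from the same doubled 35S, though cacao may differ. Or a modest signal could be disappearing into denser tissue while abundant free GFP stays visible. The RNA argues against silencing, and five stressed embryos on MG132 tell you little.

1. Sequence both plasmids this week to see how comparable they are, including which GFP each encodes.

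2. Image halved embryos by confocal with a nuclear stain. If exposed nuclei are bright, the loss is optical.

3. Make the decisive comparison: the fusion versus your exact GFP with a nuclear localization signal, in the same backbone, each with a red nuclear reference such as mCherry linked through 2A. Measure green to red ratios across stages in several lines. If both fall, switch tags, perhaps to sfGFP or Clover, and recheck in torpedo embryos. If only the fusion falls, your student has a case.

4. Meanwhile, try 50 µM MG132 for four to six hours against DMSO, with about 20 embryos each. For the western, pool embryos, extract with PVPP and enrich on anti-GFP beads.

If the loss is specific, follow with an imaged cycloheximide chase and degron mapping. The real chapter would test whether a stabilized version delays maturation. At lab meeting, I'd call it a stage-dependent loss of fusion signal.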